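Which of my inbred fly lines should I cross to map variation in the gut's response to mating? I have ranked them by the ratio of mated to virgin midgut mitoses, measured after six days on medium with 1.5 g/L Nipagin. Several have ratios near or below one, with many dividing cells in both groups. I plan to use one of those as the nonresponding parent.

Inspect those lines' virgin vials for glossy slime before choosing a parent. This microbial growth, probably favoured by the absence of larvae, raises virgin mitoses and can make a responsive line look unresponsive. You could end up mapping the wrong trait. If film appears, remeasure all lines with both groups on about 3 g/L Nipagin, using equal solvent and transferring at least every other day. The dose has only practical experience behind it, so confirm that film disappears without harming survival or laying. Choose a line whose ratio stays near one with clean food and low virgin counts.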